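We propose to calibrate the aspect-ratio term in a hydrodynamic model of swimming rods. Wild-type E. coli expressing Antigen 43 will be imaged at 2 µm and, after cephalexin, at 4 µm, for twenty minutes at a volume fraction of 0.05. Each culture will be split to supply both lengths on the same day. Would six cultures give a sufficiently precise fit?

Day-to-day variation would be most reviewers' concern, but your paired design handles it. Mine is that one parameter will absorb every consequence of a treatment. Replication narrows the error bars without separating the intended change from any that accompany it.

Your model's rods don't adhere, whereas cephalexin-elongated cells can aggregate strongly through Antigen 43, even with normal individual motility. The cause and the resulting bias are both unresolved. The fitted term could even have the wrong sign, since clumps might boost correlations, while limited evidence shows weaker or unchanged collective motion in dispersed long cells.

Before fixing the number of cultures, check both lengths for aggregation at 0.05 after twenty minutes. If Antigen 43 causes clumping, move the whole calibration into Δflu. Budget for showing that the untreated mutant matches its parent in collective motion and chemotaxis, and that elongated mutants swim normally and stay dispersed. Then set replication from pilot variance in that strain.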